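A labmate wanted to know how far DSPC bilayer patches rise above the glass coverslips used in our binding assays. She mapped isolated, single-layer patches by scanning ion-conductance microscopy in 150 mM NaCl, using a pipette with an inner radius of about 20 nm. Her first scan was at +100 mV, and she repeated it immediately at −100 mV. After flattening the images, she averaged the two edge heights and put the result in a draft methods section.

The averaged height should come out of the draft. DSPC is nearly neutral, whereas glass is negative, and that matters even at this salt concentration. The gap beneath the pipette is widest near zero charge and narrows as charge grows in either direction. Opposite biases give roughly mirrored responses, so their mean still lowers the glass relative to the lipid and exaggerates the patch height. Keeping only the positive scan is no guarantee either. It tends to come close on mica, but may not on glass.

She has no stacked layers to provide a step between equally charged surfaces, so the most direct remedy is atomic force microscopy (AFM) at about 100 pN. To stay with her instrument, she should do the following.

1. Repeat both scans over one area at a 99% setpoint, pausing 2–5 minutes after changing polarity.
2. Subtract the levelled, aligned maps and measure the distance between histogram peaks to get Δh = h(−100) − h(+100).
3. Turn Δh in nm into a contrast in mC/m² using σ_DSPC − σ_glass ≈ 5.8 Δh, which suits her salt and radius.
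4. Build a table of gaps d(σ, V) from axisymmetric Poisson–Nernst–Planck approach curves covering ±50 mC/m². The model needs her own radii and cone angle, a wall charge (typically −25 mC/m²), and a mesh finer than the Debye length at surfaces.
5. Approach bare glass repeatedly at both voltages, working quickly to limit drift. Matching the gap difference to the table gives σ_glass, and step 3 then gives σ_DSPC.
6. Report t = h(V) − d(σ_DSPC, V) + d(σ_glass, V) together with the two original heights.

The result remains an estimate, particularly as the model's support comes from lipids on mica. Matching corrected values at the two biases would prove little, so she should confirm at least one sample by AFM.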